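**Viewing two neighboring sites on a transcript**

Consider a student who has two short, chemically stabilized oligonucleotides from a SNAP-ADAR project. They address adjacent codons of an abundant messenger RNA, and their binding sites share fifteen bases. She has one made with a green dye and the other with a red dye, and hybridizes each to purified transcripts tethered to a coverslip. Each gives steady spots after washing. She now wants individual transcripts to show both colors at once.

She should move one probe to a separate binding site, as ordinary probe design requires. Overlap can be harmless during editing in cells, where a short guide appears to depart and leave a lasting base change behind. Here, however, the signal comes from a dye on the oligonucleotide itself. A transcript shows both colors only while both probes are bound, and the shared bases can pair with just one. She should therefore choose non-overlapping sites, confirm each probe separately, hybridize them together and count the spots containing both colors.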